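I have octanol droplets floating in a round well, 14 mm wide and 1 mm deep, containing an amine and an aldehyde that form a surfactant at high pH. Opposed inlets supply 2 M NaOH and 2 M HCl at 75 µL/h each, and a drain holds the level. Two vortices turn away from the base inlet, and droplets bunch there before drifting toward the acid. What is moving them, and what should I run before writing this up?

Treat the vortices and the bunching as two questions, because they may have different causes.

Pumping, Q/(hL), gives only about 1.5 µm/s for your feed rate, depth and width. However, the feeds differ in density by about 0.05 g/mL, so buoyancy, Δρgh³/(48μL), could reach roughly 0.7 mm/s at water's viscosity. Outflow from the base therefore does not demonstrate Marangoni driving.

1. Most importantly, run without amine, then without aldehyde, keeping both feeds and the depth unchanged.
2. Reverse the inlets and check that the pattern follows.
3. Feed water through each inlet, then both. This removes chemistry and density contrast together, so it cannot tell them apart.

For each run, obtain a two-minute particle image velocimetry average and a separate record of bunching. If vortices survive both omissions while bunching vanishes, only bunching requires the product. A change in speed could still reveal a surfactant contribution.

Before naming buoyancy, equalise feed and bath densities with a barely surface-active additive and look for weaker circulation. Heat and salt gradients are otherwise still candidates.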